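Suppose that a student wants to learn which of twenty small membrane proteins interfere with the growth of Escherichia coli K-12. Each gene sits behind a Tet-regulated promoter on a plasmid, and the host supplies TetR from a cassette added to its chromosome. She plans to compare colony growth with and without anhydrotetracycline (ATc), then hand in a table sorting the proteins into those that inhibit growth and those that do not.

**1. Most people would add ATc and clear every strain that grows. What could that overlook?**

It could overlook an inhibitor, since induction may deliver less than full expression. In Mycobacterium smegmatis, the vapC gene Rv3320c on pSE100 passes an induction test, although it reduces transformation a thousandfold or more where TetR is absent.

**2. What should she add?**

The benefit is unproven for E. coli membrane proteins, but the starting point is to transform all twenty plasmids into the parent without the cassette, beside an equal mass of empty vector. She divides each plasmid's colonies per microgram by the vector's. She checks DNA quality by transforming the same preparations into the TetR host without ATc, and includes a known inhibitor and a harmless insert to see what size of drop matters in her host.

**3. How should she fill in the table?**

She enters "inhibitory" when either induction or transformation shows an effect, naming the assay. She enters "negative at the expression achieved" only when neither does.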